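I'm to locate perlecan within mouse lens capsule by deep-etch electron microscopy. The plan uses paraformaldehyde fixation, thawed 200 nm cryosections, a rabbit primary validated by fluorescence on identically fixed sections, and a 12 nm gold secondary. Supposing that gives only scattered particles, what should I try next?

Most people would blame fixation for destroying the epitope, but the fluorescence validation uses the same fixation.

What changes is the size of the thing I'm sending into compact material. A probe reports only what it can touch. Cultured T cells can appear to lose the receptor TIM-3 while accumulating it inside, beyond the reach of antibodies applied to intact cells.

The capsule might likewise keep gold from my primary, and I'd underestimate its perlecan. In kidney basement membrane, gold secondaries can label sparsely despite good fluorescence, probably through poor entry, and an unconjugated bridging antibody helps. For lens, that's only a suspicion.

I'll therefore compare two layers with three, counting particles per length of capsule against no-primary and no-bridge controls. After blocking in IgG-free BSA and applying the primary, I'll try unconjugated goat anti-rabbit for two to three hours, wash, and add gold anti-goat at 1:15 for two hours.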